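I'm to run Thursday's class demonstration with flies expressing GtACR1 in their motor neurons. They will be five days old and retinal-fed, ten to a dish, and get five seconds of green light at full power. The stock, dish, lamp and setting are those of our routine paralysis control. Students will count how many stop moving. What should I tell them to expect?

I would be predicting behavior from a single dose, the highest available. That is risky whenever the prediction assumes that pushing harder does more. In the mushroom body, a silencing effect on learning can be present in dim light and missing in bright light. Nobody knows why, and a null there would call for lower doses, each with controls.

But to be caught that way, I'd have to be using one dose to guess at another. Am I? This preparation is our paralysis control, so its response is established for this very driver, opsin, chamber and intensity. The physiology agrees, since muscles get no commands from silent motor neurons.

I'll tell the class to expect nearly all the flies to stop promptly, and to recover after the light goes off. I'll use full power for five seconds, as written.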